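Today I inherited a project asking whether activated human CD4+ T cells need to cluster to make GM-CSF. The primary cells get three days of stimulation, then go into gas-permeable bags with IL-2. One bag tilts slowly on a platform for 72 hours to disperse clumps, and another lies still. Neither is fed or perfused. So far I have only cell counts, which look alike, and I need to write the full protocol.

Similar counts don't tell me that the cells are equally activated. Gentle agitation can lower surface CD25 and ICAM-1 even after stimulation and with IL-2 supplied, so I expect both to be dimmer in the tilted bag. If GM-CSF follows activation, a simple comparison could exaggerate the direct role of contact. Perhaps clusters provide local signals that the medium cannot replace, though that is untested. The evidence is thin and differs among labs, so I must check this in our bags.

1. I will activate each donor's cells as one batch, then fill identical bags at equal volume and density, because geometry also affects contact.

2. If we add a treatment, both the still and tilted arms will get treated and untreated bags. Otherwise a lowered baseline could conceal a response.

3. I will stain CD25 and ICAM-1 at the split, at 48 hours and at the 72-hour harvest. I need intensity across all live single cells alongside percent positive, since a dimmer cell may remain inside the positive gate.

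4. For each donor and marker, I will compute d = log2(tilted intensity/still intensity) in untreated cells. This is the key measurement, and I predict negative values. With no established effect size, I will choose donor numbers from a pilot's mean and spread, and label any advance sketch as schematic.

5. For any treatment, I will compute log2(treated/untreated) in each arm and compare the two within donors.

6. I will image the cultures and use a viability dye to confirm that tilting disperses cells without killing them.

If the markers drop, I will describe the GM-CSF difference as the joint result of agitation, contact and activation state. Before claiming that clustering is responsible, I will also limit it without motion, using an LFA-1 blocking antibody and an isotype control.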